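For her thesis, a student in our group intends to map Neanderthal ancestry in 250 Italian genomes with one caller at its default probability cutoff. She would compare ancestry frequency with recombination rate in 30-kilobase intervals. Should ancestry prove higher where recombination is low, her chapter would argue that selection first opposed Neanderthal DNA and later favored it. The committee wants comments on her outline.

Written that way, the chapter could turn one caller's behavior into an evolutionary history. Neanderthal maps of Europeans are consistent across callers above several megabases, but only weakly so at tens to hundreds of kilobases, and fine-scale results can shift strongly with the cutoff.

She should apply a second caller to the same genomes, keeping both mean probabilities and thresholded tracts. She should then decompose the gridded maps with Haar wavelets and correlate them, scale by scale, with each other and with recombination. She also needs to run her callers on genomes simulated without selection on her recombination map. A negative correlation found only in the calls, and not in the true ancestry, would demonstrate bias.

"What actually causes the negative sign?" a committee member asks. "And would your advice change if it were something else?"

Most likely, callers find long tracts more readily, and low recombination leaves longer ones, but that is unproven. Reversed selection could give the same sign, though it would not explain why maps disagree. The advice stands either way. She should run the comparison and, if 30 kilobases fails, try first a chapter restricted to the scales that hold up.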